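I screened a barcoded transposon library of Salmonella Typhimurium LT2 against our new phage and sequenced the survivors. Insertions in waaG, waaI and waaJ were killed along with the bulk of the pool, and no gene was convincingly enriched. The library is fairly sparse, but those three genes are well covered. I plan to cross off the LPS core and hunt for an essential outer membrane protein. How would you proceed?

First build a clean waaB deletion and challenge it on its own. It removes the core's branch galactose while keeping O-antigen. Your three main-chain mutants lose O-antigen too, which can uncover a protein the phage cannot normally reach. They could therefore die even if wild-type infection strictly needs the core. Library insertions in waaB may be missing or may disrupt downstream genes.

Confirm a wild-type O-antigen ladder by silver staining. Then compare plaque titres on wild type, ΔwaaB and its complemented derivative. Test ΔwaaG against ΔwaaL, which is rough with a complete core.

Barcodes report survival, so measure attachment separately on all five strains, including those that die. Start with 0.01 phage per cell for 20 minutes, pellet, and calculate the adsorbed fraction as 1 − (supernatant titre / cell-free control titre).

Resistance in ΔwaaB that complementation reverses shows that the normal route needs the galactose. Sensitivity clears only that sugar. Nobody knows how often phages switch routes, so test any candidate protein by deleting it in both smooth and rough cells.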